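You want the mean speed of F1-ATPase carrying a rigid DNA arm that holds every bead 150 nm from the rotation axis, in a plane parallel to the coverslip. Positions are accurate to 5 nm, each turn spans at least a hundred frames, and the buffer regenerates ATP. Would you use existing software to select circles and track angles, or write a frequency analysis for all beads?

Model answer. Substrate depletion is the obvious concern, but regeneration takes care of it.

Selecting by shape also invites scrutiny, since a compulsory pattern excludes true cases that lack it, much as requiring amyloids to dissolve on boiling misses the sturdiest. In ordinary bead assays, many rotors look like blobs, and the clear circles can be slow, giving a well-fitted but low Vmax unless directional spectra are used.

This bias needs rotors without visible circles. Here every orbit's radius is thirty times the positional error, so all rotors draw rings, and noise cannot carry them across the centre. I would use the existing software, select the circles, and average the slopes of their angle traces.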